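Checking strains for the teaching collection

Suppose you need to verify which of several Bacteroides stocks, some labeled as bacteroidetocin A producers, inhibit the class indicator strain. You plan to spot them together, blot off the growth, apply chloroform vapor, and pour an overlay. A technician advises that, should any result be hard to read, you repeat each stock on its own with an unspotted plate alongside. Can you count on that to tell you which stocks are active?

Yes. Clearing from a lone stock against a clean control establishes activity whatever its shape, though streaks do not measure potency.

1. Leave irregular clearing on shared plates unassigned, because these producers can inhibit far from their spots.
2. Plate each possible source alone in duplicate, so neighbors cannot contribute.
3. Blot, chloroform, and overlay the unspotted plate identically. Gaps there mean the technique needs fixing.
4. If nothing clears, record the patch as unconfirmed. Score compact zones normally.
5. If streaks recur only with a stock, record it as active and keep it on separate plates.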